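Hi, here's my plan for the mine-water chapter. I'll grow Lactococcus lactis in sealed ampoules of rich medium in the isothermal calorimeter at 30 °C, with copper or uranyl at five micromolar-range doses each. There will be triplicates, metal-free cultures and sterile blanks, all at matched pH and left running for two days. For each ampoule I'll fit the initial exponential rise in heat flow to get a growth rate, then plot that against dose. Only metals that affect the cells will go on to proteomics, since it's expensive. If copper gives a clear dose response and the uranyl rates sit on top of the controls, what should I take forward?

Copper would go forward on its dose response, which also shows that the assay can detect inhibition. What needs examining is whether an unchanged early rate shows that uranyl leaves the cells unaffected.

Sterile blanks account for background heat, and triplicates give an estimate of scatter. Oxygen depletion in sealed ampoules matters little for an organism that grows by fermentation. The fate of the added uranium matters more. In rich medium, much of it is likely to be bound by phosphate and organic ligands, or precipitated, so the cells may initially meet very little of the nominal dose.

That situation need not last. Lactococcus produces lactic acid, so matching the starting pH does not hold the chemistry constant. As the pH falls and lactate accumulates, uranium can redistribute among medium components, soluble complexes and the growing area of cell surface. Meanwhile, the cells become acid stressed and nutrients decline. Uranyl could therefore alter metabolism mainly in dense, slowing cultures.

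The proposed fit keeps only the earliest part of the record, before those changes develop, and discards most of the two days. Identical initial slopes are compatible with different peak heights, declines and total heat. A late effect is far from certain, but it is plausible enough that the rate alone should not exclude uranyl, and checking requires no new cultures.

Take copper forward, and decide on uranyl only after comparing the complete heat flow curves across doses, including peak power and cumulative heat. If they separate reproducibly with dose, take uranyl too, harvesting for proteomics at the stage where they diverge. If the whole curves coincide, send copper alone and report no detectable uranyl effect in this medium at these doses.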